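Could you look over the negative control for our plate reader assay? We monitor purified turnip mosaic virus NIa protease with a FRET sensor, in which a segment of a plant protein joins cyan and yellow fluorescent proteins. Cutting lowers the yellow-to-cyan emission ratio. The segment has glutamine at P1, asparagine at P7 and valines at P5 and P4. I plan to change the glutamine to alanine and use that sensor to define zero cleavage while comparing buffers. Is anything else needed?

A FRET sensor reports a cut anywhere between its fluorophores, so your control must resist cutting at neighboring bonds too. Yours may not. One residue upstream, the P5 valine becomes P4, your new alanine becomes a favorable P1′, and the asparagine becomes a favored P6. The protease sometimes accepts a P1 other than glutamine, so this baseline could drift and make you underestimate activity.

Write out the mutant from P8 to P3′ and try the cut one and two positions to either side. Mark registers combining P4 valine with alanine, serine, glycine or threonine at P1′. Because your upstream register fits, build a sensor with both P2 and P1 changed to alanine, then check its registers again.

Run the original and both mutants with active and inactive enzyme. Blot the endpoint samples for both ends of the sensor, and accept a baseline construct only if cleavage fragments are absent. That check matters because the remedy has little evidence behind it and the shift remains inferred. Mass spectrometry could locate any remaining cut.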